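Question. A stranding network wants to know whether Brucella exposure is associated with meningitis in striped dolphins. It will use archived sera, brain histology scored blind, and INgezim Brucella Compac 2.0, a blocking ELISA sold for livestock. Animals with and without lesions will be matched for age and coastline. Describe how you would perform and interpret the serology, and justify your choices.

Model answer. The study moves an indirect measurement into a kind of sample for which it was not calibrated. Whenever a target is measured by how much it prevents another reaction, anything else that prevents that reaction is counted too. The amount of this background depends on what the sample is and how concentrated it is, so the original working conditions cannot be assumed to transfer.

Here the reaction is binding of the kit's antibody, and the background probably comes from nonspecific or cross-reactive blocking by dolphin serum. At the livestock dilutions, it misclassifies almost one in four unexposed dolphins at 1:5, and roughly 7% at 1:10. Exposure would be overstated in both groups. If the error affected them alike, it would tend to weaken a real association with meningitis, which might then be dismissed.

I would use a final dilution of 1:20, made with 5 µL of serum in 95 µL of diluent, and retain the 40% inhibition cut-off. This removes the false positives while preserving detection of culture-positive animals. I would not go to 1:40, where infected animals begin to be missed. The setting is provisional, and degraded carcass sera may behave differently, so where possible I would verify it with culture-confirmed sera and dozens of known negatives from dolphins under human care. The stranded animals without lesions cannot be those negatives, because their exposure is unknown.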